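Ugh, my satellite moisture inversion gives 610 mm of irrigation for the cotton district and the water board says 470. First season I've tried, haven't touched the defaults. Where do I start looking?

Start with the default parameters, though a 30% gap is ordinary for a first attempt.

1. Run the inversion over nearby rainfed land. If it finds anything like 140 mm, drainage, soil depth or noise is probably responsible. Calibrate against gauge rainfall there and smooth the moisture series.
2. Check whether false irrigation clusters on rainy days. Missed rain gets counted as irrigation, so substitute local gauges.
3. If your inversion's land model irrigates continuously while growers water in pulses, its soil can run too dry, so the fit adds water. This may not hold for your model, so rerun with their usual days and hours and compare totals.
4. Ask what the 470 mm covers, and match the area and dates. Canal records omit private wells, so you could be closer than you think.

If the gap remains, calculate satellite evapotranspiration minus effective rain and soil water depletion. A result well above 470 mm suggests unrecorded supply. Avoid tuning to the board's figure, since it's your independent check.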